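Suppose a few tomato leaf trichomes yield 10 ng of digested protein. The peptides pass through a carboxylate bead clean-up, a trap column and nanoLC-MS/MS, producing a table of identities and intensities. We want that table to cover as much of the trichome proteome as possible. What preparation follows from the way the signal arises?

Signal is roughly input × fraction recovered × response. Input is fixed, and surfaces probably reduce recovery, so we need a carrier that spares response.

Residual SDS broadens peaks, and tolerance falls with input: 5% is workable at 250 ng, whereas 1% leaves about a quarter of identifications here.

Polyethylene glycol avoids that penalty at low doses. Because uncleaned digest also meets surfaces, protected samples can even surpass it. Therefore add 0.01–0.1% PEG (equal parts 200, 400, 600, 3000, 4000 and 8000) before the beads. Evidence is sparse, so verify against unprocessed digest.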